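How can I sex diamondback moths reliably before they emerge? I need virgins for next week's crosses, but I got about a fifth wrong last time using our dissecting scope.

Sex them as late fourth instar larvae, which is easier than reading the pupae. Males have a pale yellowish spot on the back at about the fifth abdominal segment, where the testes show through, and females lack it. Use low magnification and good top lighting, and set doubtful ones aside.

Then put each pupa in its own ventilated tube, so a mistake can't cost you any virgins. This also works if they have already pupated. Isolate about a third more than you need, and move them before emergence, since adults can mate on their first night.

Confirm each adult before crossing. Males usually have a crisper diamond pattern, but the abdomen tip is more dependable, with paired claspers in males and a simple, tubular end in females.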